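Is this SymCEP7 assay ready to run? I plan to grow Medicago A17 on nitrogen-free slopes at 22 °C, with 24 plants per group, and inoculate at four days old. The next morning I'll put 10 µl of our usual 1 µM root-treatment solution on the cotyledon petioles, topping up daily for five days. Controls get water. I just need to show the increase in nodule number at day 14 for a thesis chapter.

Best answer: You have moved the site of application while keeping a solution chosen for the old site. What a receptor experiences depends on how much material gets to it, and when. Shortening the journey can change both, even though the tube has the same label.

With root treatment, most SymCEP7 never crosses the endodermis, and it takes about 48 hours to appear in the root vasculature. Your droplets skip that crossing, and probably give CRA2, the receptor in the shoot vasculature, a far larger exposure. Too much peptide inhibits nodulation, though nobody knows why. Meanwhile, the susceptible root zone responds for only about two days, and you would spend the first of them waiting. Your chapter could end up reporting that shoot delivery doesn't work.

So change both the dose and the start. On petioles, 1 µM reduces and delays nodulation, 100 nM has no detectable effect, and 10 pM to 10 nM promotes it. Dilute your solution a hundredfold to 10 nM, pipetting carefully, and ideally run that within a tenfold series from 1 pM to 1 µM.

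Then apply the first droplet when you inoculate. You can do without the 48-hour pretreatment used for roots, but a start one day after inoculation appears to give no boost, although the evidence on timing is thin. Keep your volume and top-ups, and add an earlier count to catch any delay.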